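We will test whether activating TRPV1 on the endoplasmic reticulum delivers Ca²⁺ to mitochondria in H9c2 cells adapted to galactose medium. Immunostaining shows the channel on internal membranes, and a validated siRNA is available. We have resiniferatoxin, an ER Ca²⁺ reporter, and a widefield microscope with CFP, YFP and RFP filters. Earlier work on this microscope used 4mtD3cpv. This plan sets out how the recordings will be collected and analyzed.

A slow ER leak may barely raise matrix Ca²⁺ from its resting value of roughly 0.1 µM, because SERCA retrieves Ca²⁺ as it escapes. Such a rise can go unseen by 4mtD3cpv even when ATP responses look excellent.

1. **Select the probe.** The primary sensor will be mito-R-GECO1, with a reported Kd near 0.14 µM against 0.6 µM for 4mtD3cpv. Any substitute must combine a wide dynamic range with a large occupancy change just above rest. Occupancy is Cⁿ/(Kdⁿ + Cⁿ), for free Ca²⁺ C and Hill coefficient n.

2. **Establish the dose.** Titrate resiniferatoxin against the ER reporter, expecting to need as much as 10 µM. Nanomolar potency cannot be assumed.

3. **Capture the onset.** Transfect 48 hours ahead. Acquire red fluorescence at 5-second intervals at room temperature, without external Ca²⁺ and with 1 mM EGTA. Record baseline, several minutes of agonist, and then 1 µM ionomycin to confirm responsiveness and residual stores. Never pretreat with agonist, because by 30 minutes matrix Ca²⁺ and ER–mitochondria contacts can both have fallen.

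4. **Quantify each cell.** Subtract background, take the baseline as F₀, and compute (F − F₀)/F₀. Compare with vehicle over the same interval and state the fraction responding.

5. **Test specificity.** Include the siRNA, pretreatment with 10 µM 5′-iodoresiniferatoxin, and that blocker alone, which may itself lower the signal. Monitor matrix pH in parallel, since an alkaline shift mimics a Ca²⁺ rise.

6. **Examine negatives.** Require a response to 100 µM ATP on separate coverslips, verify ER release, and revisit probe sensitivity. Little cytosolic change is expected.

Support for this probe choice is limited, with pH effects not excluded and published affinities varying, so we will also run 4mtD3cpv on matched dishes. It remains preferable for large transients, which may saturate the red probe.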